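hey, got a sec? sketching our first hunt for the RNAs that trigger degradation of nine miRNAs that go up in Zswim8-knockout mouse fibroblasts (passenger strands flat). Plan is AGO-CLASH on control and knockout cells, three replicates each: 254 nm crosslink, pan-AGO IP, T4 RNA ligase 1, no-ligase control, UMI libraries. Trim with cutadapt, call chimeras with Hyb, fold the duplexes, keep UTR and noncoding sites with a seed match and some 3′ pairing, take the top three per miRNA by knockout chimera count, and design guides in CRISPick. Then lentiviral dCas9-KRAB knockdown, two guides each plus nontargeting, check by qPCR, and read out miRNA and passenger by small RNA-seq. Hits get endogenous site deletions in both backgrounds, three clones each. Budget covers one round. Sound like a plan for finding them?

Nine miRNAs rising while their passenger strands stay flat is good evidence of lost ZSWIM8-dependent decay, so increased transcription is an unlikely explanation. Knockout cells are also the right place to capture triggers, because complexes that would normally be destroyed persist there. The no-ligase control and UMIs help with background chimeras and amplification bias.

CRISPRi could silence a neighbouring gene or change a miRNA indirectly, but passenger measurements and site deletions in both backgrounds should catch those false positives. Excluding coding sequence could lose a trigger, although translating ribosomes make such sites less favourable, so this is a defensible first-pass restriction. Redundant triggers could blunt individual knockdowns, which mainly limits what a negative result means.

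The serious weakness is how candidates reach those tests. Chimera counts largely reflect transcript abundance, site occupancy and ligation efficiency. A seed match with some 3′ pairing describes many ordinary targets, whereas triggers typically pair extensively with the miRNA's 3′ region beyond a central mismatch or loop. A trigger can also act repeatedly, so it need not be among the most abundant targets. Moreover, each miRNA is elevated in the knockout, which raises its ordinary chimeras too. The top three by count could easily all be conventional targets, though results differ between labs on how poorly counts predict triggers. Nothing downstream can recover a trigger omitted here, and the only round could be spent on 27 well-executed negatives.

The screen should proceed with one change, which is to replace the ranking rule before ordering guides. Prioritise sites that combine extensive, energetically strong 3′ pairing with enrichment in knockout over control, measured as each site's share of that miRNA's total chimeras. This normalisation removes the general rise in miRNA abundance and favours complexes that ZSWIM8 selectively destroys. Raw counts should serve only as a modest detection threshold, retaining reproducible sites absent from controls. The change requires no additional libraries. Ranking by count is quite likely to miss real triggers, although even the improved shortlist may not explain all nine miRNAs.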